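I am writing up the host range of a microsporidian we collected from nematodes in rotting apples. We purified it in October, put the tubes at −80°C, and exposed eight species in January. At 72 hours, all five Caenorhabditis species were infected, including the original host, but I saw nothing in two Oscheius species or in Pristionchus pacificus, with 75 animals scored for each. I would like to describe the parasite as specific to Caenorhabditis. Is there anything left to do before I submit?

Your claim depends on three negatives, and those need repeating with spores used straight after purification. A frozen preparation can remain infectious to its usual host yet fail in a barely susceptible one, so the Caenorhabditis results do not settle the matter. Keep them as valid positives.

Grow the parasite in live worms and synchronize the test larvae for harvest day. Purify, filter away worms and eggs, count and inoculate within that day. Use two or more strains of each negative species, with matched standard and higher doses, alongside the original host and unexposed plates. Incubate at 23°C, look for meronts and spores around 72 hours, and reexamine negatives at 120 hours. Aim for three independent preparations.

If infection appears, call that species weakly susceptible and drop the claim of specificity. Otherwise, write that none was detected, giving the conditions, spore age and the 95% upper bound of about 3/n, which is 4% for 75 animals.

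The storage effect has little documentation, so your negatives may hold. To check it in your isolate, freeze part of a new preparation and retest it three months later at the same dose on the least susceptible strain it infected when fresh.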